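A pharmacologist expects a drug's inactive isomer to reveal only background toxicity. But in certain leukaemia lines the control compound PIR3.5 is deadlier than its active partner, IPA-3. Nobody knows why. Subtract that background and the drug would seem to protect cells.

An embryologist places similar trust in dextran, a fluorescent tracer expected to spread passively. In worm embryos it concentrates in the spindle region, again unexplained, so a protein that really gathers there looks unremarkable beside it. In both cases, the chosen zero has already moved in the direction of interest.

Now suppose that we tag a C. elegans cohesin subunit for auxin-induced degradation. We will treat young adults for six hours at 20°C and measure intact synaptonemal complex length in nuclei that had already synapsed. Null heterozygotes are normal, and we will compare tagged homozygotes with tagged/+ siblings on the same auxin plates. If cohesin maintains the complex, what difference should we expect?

Notice that our zero is being treated as well, so whatever it suffers gets deducted from the result. The tagged/+ worms are our isomer and our dextran, and shortened complexes are our dead cells and our bright spindle. A null heterozygote never has subunits pulled from a finished structure, but these worms do.

In fly oocytes, cleaving or degrading one allele's cohesin can give about half the full phenotype, perhaps because several complexes must cooperate at each attachment. Laboratories differ on this, and for worms it is only a suspicion, but our difference may well understate cohesin's role.

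To find out, put worms of both genotypes that lack the degradation machinery on auxin too. They lose no target protein, so they are the negative controls. Treat induced tagged/+ worms as a partial-loss group, and check whether their complexes are shorter than their controls'. Then measure the full effect between homozygotes with and without the degrader.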